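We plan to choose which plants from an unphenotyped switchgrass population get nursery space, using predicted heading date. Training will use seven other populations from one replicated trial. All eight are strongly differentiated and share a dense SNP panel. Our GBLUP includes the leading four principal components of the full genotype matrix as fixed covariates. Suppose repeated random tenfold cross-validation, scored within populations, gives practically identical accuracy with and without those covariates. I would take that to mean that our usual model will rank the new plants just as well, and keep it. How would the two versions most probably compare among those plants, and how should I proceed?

Random tenfold validation leaves members of every tested population in training. The leading components mostly describe differences between populations, which the genomic relationship matrix already captures, and scoring within populations removes those mean differences anyway. I would therefore expect a tie in that test even if the models behaved differently in an unseen population.

What changes for the eighth? Plain GBLUP shrinks effects along every genomic direction, whereas fixed covariates leave four directions unshrunk. Their slopes are estimated largely from just seven population means, and heading date can differ greatly among switchgrass populations. Because the components come from the full matrix, one may also mainly distinguish the new population while barely varying in training, leaving its slope poorly determined.

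If all the new plants had identical component scores, this would only shift their mean and leave the ranking alone. But they will vary, perhaps appreciably along an axis their own population helps define. Multiplying that variation by large or unstable slopes could swamp the modest signal that transfers between strongly differentiated populations. The common trial and shared dense panel remove site and platform confounding, but they do not prevent this extrapolation.

I expect the version without fixed components to rank the new plants at least as well, and probably better, although findings on this vary between research groups. I am moderately confident of the direction, though the gap could be small and both accuracies will probably fall below the tenfold estimates.

I would use plain GBLUP for the nursery selection. First I would compare both versions by leaving out one whole population at a time and scoring within it, restoring the covariates only if they consistently win.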